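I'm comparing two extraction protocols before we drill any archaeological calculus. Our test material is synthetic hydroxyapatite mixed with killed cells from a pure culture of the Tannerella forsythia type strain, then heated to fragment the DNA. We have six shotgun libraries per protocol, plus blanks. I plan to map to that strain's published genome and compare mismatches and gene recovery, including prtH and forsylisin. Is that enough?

Mapping to a single reference is the standard approach, and its weakness is that relatives map too. In real ancient calculus, *Candidatus* Tannerella abscondita often does so, and its lack of prtH and forsylisin imitates a *T. forsythia* that had yet to gain virulence. Such samples need de novo assembly and clustering at 95% average nucleotide identity before a reference is picked.

Your material contains one known strain from pure culture, so its identity is settled. Go ahead as planned.

1. Trim adapters, merge overlapping pairs, and subsample the test libraries to equal read counts.
2. Map them and the blanks to the type strain with identical settings, then remove duplicates.
3. Compare fragment lengths, unique depth, breadth of coverage, and mismatches by read position.
4. Plot coverage per gene against GC content, since AT-rich regions can be lost from degraded DNA. Check whether mapping quality filters remove reads from repetitive genes such as forsylisin.

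Interpret poor gene recovery as technical loss, and favor the protocol that gives more unique, even coverage across replicates.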